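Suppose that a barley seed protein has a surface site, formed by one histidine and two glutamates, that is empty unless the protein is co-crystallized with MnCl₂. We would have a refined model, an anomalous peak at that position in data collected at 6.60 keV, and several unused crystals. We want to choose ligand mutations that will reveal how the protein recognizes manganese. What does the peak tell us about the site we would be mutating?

An anomalous peak arises from all the atoms that occupy a position across the crystal's many unit cells. Each element contributes its occupancy q times its scattering factor f″ at the energy used. A site that needs manganese salt to fill can also hold zinc that was never added, so we allow for both:

site peak ≈ k × [q(Mn) f″(Mn) + q(Zn) f″(Zn)]

For heights in σ, k depends on the dataset's noise. One peak cannot separate these unknowns. Even a taller peak at the zinc edge would not do so, since k changes and manganese scatters there too.

To remove k, the first reference to try is well-ordered sulfur, whose mean peak is about k × f″(S). Dividing gives:

A = f″(S) × site peak / mean sulfur peak ≈ q(Mn) f″(Mn) + q(Zn) f″(Zn)

Here f″(S) is about 0.8 electrons near the manganese edge and 0.4 near the zinc edge.

The decisive step is subtraction. Across either metal's edge, its own f″ rises by about 3.4 electrons while the other's barely moves. The other term cancels, leaving:

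q ≈ (A above − A below) / 3.4

Sulfur peaks are weak and this calculation has not been validated, so q is only a rough guide.

The experiment follows from the algebra. Record fluorescence at about 12 keV to learn which metals need a term. If only manganese appears, confirm it at its edge. If zinc appears too, locate the edges by scanning and collect on one crystal at about 6.50, 6.60, 9.60 and 9.70 keV, with another pair for any further metal. Compute anomalous difference maps with shared phases and resolution, convert the peaks to A, and subtract.

If only manganese jumps, design the mutants as probes of a manganese site, and if only zinc does, treat it as a zinc site. If both jump, design them for a mixed site and follow both metals in each mutant.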